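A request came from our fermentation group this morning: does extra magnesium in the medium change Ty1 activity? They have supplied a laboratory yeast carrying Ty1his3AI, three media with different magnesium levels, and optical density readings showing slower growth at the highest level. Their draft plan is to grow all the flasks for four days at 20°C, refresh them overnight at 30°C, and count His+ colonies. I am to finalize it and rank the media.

Plate each condition in mid-exponential growth, after the same number of doublings, and drop the overnight refresh. That is what I will recommend.

By day four the flasks may be stationary, when apparent rates can be around six times lower. Treating them all alike does not rescue the ranking, because a supplement's effect in growing cells can vanish at saturation. The refresh adds another error: 30°C suppresses new events, but the existing His+ share shrinks as the population divides.

I first need a density that is clearly exponential in all three media. If 10⁷ cells/mL qualifies, independent cultures seeded at 5,000 cells/mL from 30°C starters will get there in about eleven doublings at 20°C. The slow medium simply gets longer. As each flask arrives, I will spread it on selective and rich plates, then divide His+ by viable counts, allowing for dilution. Sparse colonies will call for larger cultures.

I do not know how strongly phase matters with magnesium, so I will confirm the ranking at another harvest density.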